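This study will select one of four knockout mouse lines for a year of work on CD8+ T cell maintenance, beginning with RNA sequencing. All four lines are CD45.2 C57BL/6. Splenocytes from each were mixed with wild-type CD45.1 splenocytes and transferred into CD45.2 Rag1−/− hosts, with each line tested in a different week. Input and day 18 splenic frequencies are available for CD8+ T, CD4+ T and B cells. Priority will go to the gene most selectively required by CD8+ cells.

The usual approach would rank the lines by their CD8+ loss relative to input, but that could select a gene with no effect. Wild-type CD45.1 CD8+ cells can outnumber wild-type CD45.2 cells two- to tenfold in these hosts while the other lineages remain balanced. That is exactly the profile we intend to reward. Because its size varies, even the order of lines tested in different weeks is unreliable.

We will therefore label the existing skews as confounded with congenic background and base selection on new transfers.

1. Every experiment will include wild-type CD45.2 littermates competing against the same CD45.1 preparation as the knockouts. Hosts, sex, cell dose and harvest day will match. No line will be ranked without this group.
2. Variation among our own controls will determine group sizes. Evidence for the bias is narrow and its cause is unsettled, so we will borrow no correction factor.
3. For each recipient and lineage, we will compute L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 at input)].
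4. We will estimate each gene effect as knockout mean L minus control mean L, with a confidence interval and experiment as a block. This assumes that background and gene effects multiply. Background alone can put CD8+ L between about −1 and −3.3, so a knockout near zero could actually have an advantage.
5. We will rank lines by how far their corrected CD8+ deficit exceeds any in the other lineages. Lineages indistinguishable from controls will be described as showing no detectable effect in this assay.
6. We will retest the leading candidate with markers exchanged, requiring the deficit to follow genotype. Absolute counts and assays of division and death will precede any claim about expansion.

If no line separates from its littermate baseline, none will advance to sequencing on this evidence.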